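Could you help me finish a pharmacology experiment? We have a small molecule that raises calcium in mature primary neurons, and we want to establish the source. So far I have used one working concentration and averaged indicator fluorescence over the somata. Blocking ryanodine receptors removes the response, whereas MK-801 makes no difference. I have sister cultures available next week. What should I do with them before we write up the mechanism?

Use them to look for influx that your somatic measurements could have missed. A store-dependent rise in the soma can coexist with considerable entry through NMDA receptors, probably along neurites.

First, cross vehicle and a concentration series with four conditions: no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, and both treatments. Check that MK-801 stops a glutamate response.

Keep the processes in focus, and analyze neurites, somata and total cellular area separately, confirming that each responds to NMDA. Read the background-corrected change over baseline near one and five minutes.

Above all, don't accept negative imaging without an influx assay, because neurite imaging is not a validated substitute. Apply ⁴⁵Ca with the molecule for ten minutes, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, then lyse and count. The blockers shift basal uptake, so use fractional block = 1 − (molecule with blocker − blocker alone)/(molecule − vehicle).

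Should MK-801 suppress the evoked uptake, report direct or indirect NMDA receptor involvement alongside your somatic finding.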